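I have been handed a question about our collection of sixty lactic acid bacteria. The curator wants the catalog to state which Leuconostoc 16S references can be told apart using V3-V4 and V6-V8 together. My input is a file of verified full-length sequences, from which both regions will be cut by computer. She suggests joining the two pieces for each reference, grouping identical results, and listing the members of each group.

I should consider whether using both regions could leave a reference with more candidates than using one. That can happen when a mixture model fits amplicon counts from a community. Unequal amplification and read errors create signal that the model explains with extra references, so single-region runs are needed for comparison.

My pieces, though, come straight from verified sequences. Nothing is amplified, and there are no counts to fit. Two references that differ in either piece still differ when I consider both, so adding a region can only split a group or leave it intact. The curator's approach is sound.

I will locate the primer sites, extract both regions, and flag any entry where a region cannot be found. Then I will group references that are identical in both pieces, using the whole collection, and list the members of every group containing a Leuconostoc. I will label the result as distinguishability by sequence within our collection, since it does not predict how well a real community run would perform.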